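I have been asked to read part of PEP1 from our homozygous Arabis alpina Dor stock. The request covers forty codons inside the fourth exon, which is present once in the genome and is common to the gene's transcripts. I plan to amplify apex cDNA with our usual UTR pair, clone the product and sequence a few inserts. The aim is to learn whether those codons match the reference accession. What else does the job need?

Each clone will descend from one cDNA molecule that my primers managed to amplify, so the plate will be a sample filtered by those primers. In Dor, that filtering matters at the front of PEP1. Two copies of exon 1 splice onto the same downstream exons, and changing the forward primer reverses which version dominates the clones. If I needed the whole coding sequence, I would run another forward primer separately and trace both versions to the genome.

But my forty codons lie in the fourth exon. Whichever first exon a transcript starts with, it takes this stretch from the same piece of DNA, and the stock is homozygous, so there is no second allele to miss. Even if my primer picks up mostly the minor transcript, I will read the same bases. A second forward primer could not change my answer.

I will use the usual pair, take the consensus of a few inserts across that exon, and compare the forty codons with the reference.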